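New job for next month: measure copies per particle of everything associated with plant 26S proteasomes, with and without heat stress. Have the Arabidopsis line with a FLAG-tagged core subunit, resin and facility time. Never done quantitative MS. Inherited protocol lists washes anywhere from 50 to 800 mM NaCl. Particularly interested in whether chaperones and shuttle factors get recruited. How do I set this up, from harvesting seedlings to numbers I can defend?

I'd use quick, low-salt FLAG purifications and label-free MS, expressing each protein's iBAQ value relative to the core. That gives good heat versus control ratios and copy estimates within roughly two- to threefold. For firmer numbers, add quantified heavy peptides for your key proteins and several core subunits, two or three each. Order them now, as they take weeks.

- Grow four independent batches of tagged and untagged seedlings for 7 to 10 days. Split each between 22 °C and 37 °C for an hour, giving 16 samples. Blot and freeze about 5 g each immediately.
- Grind in liquid nitrogen and extract in two volumes of 50 mM HEPES pH 7.5, 50 mM NaCl, 10 mM MgCl2, 10% glycerol, 10 mM ATP and PMSF. Keep ATP present throughout to hold the caps on.
- Clarify, bind to about 50 µL of resin for an hour at 4 °C, wash three times at 50 mM NaCl and elute with FLAG peptide. Higher salt loses shuttle factors, and 800 mM strips the regulatory particle.
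- Pilot one prep first, checking for intact 26S on a native gel. Blot the heated sample's pellet too, since proteasomes may become insoluble.
- Have the facility digest with trypsin and run samples in random order. Call interactors against the matching untagged control at 5% FDR. The heated control is essential because induced chaperones stick to resin.
- Sum paralogues, subtract background, divide by the median of the 14 core subunit types and multiply by two, since each core has two of each. Report replicate values and confidence intervals.

Your numbers will be averages per core particle, including free cores. Report cap occupancy alongside them, using the six ATPases, so that disassembly isn't mistaken for lost recruitment. Values well below one are normal for shuttle factors.

If RAD23, DSK2 or Hsp70 barely appear, try a parallel prep with mild formaldehyde crosslinking, since shuttles exchange quickly and ATP releases Hsp70. Use that for relative recruitment only.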